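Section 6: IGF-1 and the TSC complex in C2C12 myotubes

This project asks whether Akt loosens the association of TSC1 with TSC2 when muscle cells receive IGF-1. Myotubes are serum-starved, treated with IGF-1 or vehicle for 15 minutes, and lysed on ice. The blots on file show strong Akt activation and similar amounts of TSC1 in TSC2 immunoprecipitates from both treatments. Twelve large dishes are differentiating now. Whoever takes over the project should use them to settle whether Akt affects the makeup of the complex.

Immunoprecipitate Akt and measure the TSC1/TSC2 ratio in what comes with it. The existing blots average over all cellular TSC2, of which Akt probably holds very little. If a fraction f is bound and a proportion d of that loses TSC1, the overall drop is about f × d. Halving TSC1 in a 1% pool gives 0.5%, which no blot will resolve.

1. Choose a pan-Akt antibody. A phospho-specific one would capture little from starved cells and spoil the comparison.
2. Test the buffer, because the interaction must survive extraction. Start with 1% Triton X-100, 1% deoxycholate and phosphatase inhibitors.
3. Run a pilot to set the scale. Estimate f as the fraction of input TSC2 recovered divided by the fraction of Akt recovered. Washing losses make this an underestimate. Expect to need milligrams of lysate.
4. Precipitate Akt from both treatments beside an IgG control, since faint bands may be background. TSC2 knockout cells, if available, should yield no TSC1 if it binds through TSC2.
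5. Blot for Akt, TSC2 and TSC1. Confirm that inputs are steady, and expose the much weaker eluates separately.
6. Calculate TSC1/TSC2 and TSC2/Akt. A fall in the first with the second steady indicates altered composition. If both subunits fall together, Akt is just binding less complex.
7. Repeat the TSC2 pulldown with spare lysate to see whether the change is restricted to the bound pool. TSC2 is also the right bait if altered complexes accumulate after release.
8. Include an Akt inhibitor to test causation. Perform any activity assays on Akt pulldowns, because bulk activity is diluted in the same way.

Binding that is too brief to recover defeats this procedure. Its support is mainly semiquantitative blots from one laboratory, so replicate it in myotubes. A lower ratio could also mean that Akt prefers TSC2 already lacking TSC1, and it does not measure downstream importance.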